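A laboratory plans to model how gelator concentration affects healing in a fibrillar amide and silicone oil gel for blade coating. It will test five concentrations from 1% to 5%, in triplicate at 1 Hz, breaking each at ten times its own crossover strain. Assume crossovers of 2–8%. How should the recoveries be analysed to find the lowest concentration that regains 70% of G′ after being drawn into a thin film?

Model answer: The challenge here is scaled to the point where the material starts to flow, although the prediction concerns a process that goes far beyond it. The onset of flow says little about how much structure has been lost. Just past it, a network probably remains largely in pieces that can reconnect, while much greater deformation may leave little that can.

These tests would span only 20–80% strain, far below that under a blade, and would differ between concentrations. A fitted curve would confound concentration with amplitude, and could approve a coating that never regains its firmness. No statistical treatment can supply the missing conditions.

The data must extend to about 700%, because G″ overtaking G′ does not mean that the fibres are destroyed. Even near-complete healing at fifty times the crossover can give way to very little at several hundred percent. Test fresh samples of every concentration at 100% and 700%, with the same linear probe strain and three cycles of 10 minutes' breaking and 50 minutes' recovery. Calculate 100 × recovered G′ / original G′, and plot it against concentration separately for each amplitude. Since 700% is only a starting limit, shortlist the lowest concentration, if any, whose replicates clear 70% on that curve.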